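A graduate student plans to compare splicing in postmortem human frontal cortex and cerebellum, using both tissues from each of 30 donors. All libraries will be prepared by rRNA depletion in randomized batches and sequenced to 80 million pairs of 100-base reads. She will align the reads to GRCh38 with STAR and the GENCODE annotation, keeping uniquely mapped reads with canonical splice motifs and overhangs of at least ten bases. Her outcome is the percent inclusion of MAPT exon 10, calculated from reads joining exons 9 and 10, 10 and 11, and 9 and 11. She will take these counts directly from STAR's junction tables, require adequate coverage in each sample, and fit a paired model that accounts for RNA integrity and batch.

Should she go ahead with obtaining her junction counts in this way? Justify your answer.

Exon 10 of MAPT is a 93-base cassette exon, so a transcript that includes it carries two informative junctions, while one that skips it carries only the junction from exon 9 to exon 11. The student counts all three. In the usual calculation, the two inclusion counts are averaged and divided by that average plus the skipping count, which prevents included transcripts from getting double weight.

Could her filters favor one isoform? All three junctions are annotated and have canonical motifs, so neither isoform depends on discovering an unusual splice site. The exons are long enough to provide ten-base anchors, and a read crossing all of exon 10 can be aligned across both introns. Tau's repeats might seem to invite misalignment, but their nucleotide sequences differ enough for 100-base reads to distinguish them.

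Postmortem degradation is another reasonable worry. However, rRNA depletion avoids the strong bias toward transcript ends caused by poly(A) selection, the junctions lie close together in the mature message, and her model accounts for RNA integrity. Depletion does retain unspliced RNA, but that contributes no junction reads, and partly spliced molecules should make a modest contribution. MAPT is also well expressed in both regions, so 80 million pairs should usually satisfy her coverage requirement.

The remaining risk comes from the gene's address. MAPT lies within the chromosome 17 inversion that defines the H1 and H2 haplotypes, and the full GRCh38 release represents this region again on alternate contigs. If those are in the index, STAR can find equally good matches in several places and classify the reads as multimapping. Her uniqueness filter would then discard much of the evidence, and the survivors could depend on the donor's haplotype. Neither pairing nor deeper sequencing would reliably repair that loss. The primary assembly contains the locus only once, so the problem disappears there.

She should therefore go ahead, provided her STAR index is built from the GRCh38 primary assembly, without alternate contigs or patches. That is the standard choice for STAR, and with it I am confident that the junction tables will suit her comparison.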